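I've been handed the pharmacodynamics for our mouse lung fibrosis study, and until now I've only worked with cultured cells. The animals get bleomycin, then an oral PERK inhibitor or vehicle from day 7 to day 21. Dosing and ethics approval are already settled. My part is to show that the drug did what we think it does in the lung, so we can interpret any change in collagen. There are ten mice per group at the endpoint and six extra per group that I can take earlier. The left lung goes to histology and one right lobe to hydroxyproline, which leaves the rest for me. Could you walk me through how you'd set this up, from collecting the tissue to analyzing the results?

I'd use the six extra mice per group to show target engagement around day 10, before differences in fibrosis confound it. Collect them 2 to 4 hours after dosing, alternating groups, and match that timing on day 21. Include saline controls if available.

Take plasma, perfuse through the right ventricle with cold PBS, and tie off the right lung before inflating the left. Snap-freeze your lobes within minutes. Because injury is patchy, pulverize them together frozen, then split the powder for protein, RNA and drug levels. Freeze pancreas too, since its high PERK activity makes inhibition easier to see.

Lyse 20 to 30 mg in RIPA with protease and phosphatase inhibitors, and load 30 µg alongside thapsigargin-treated mouse cells. Make phospho-PERK over total PERK your primary readout, but pilot the antibody, falling back on PERK's mobility shift or ATF4. Add phospho-eIF2α and qPCR for Ddit3, Trib3 and Asns against two stable reference genes, remembering that other kinases also drive these. If bulk signal is weak, stain sections for ATF4 with pro-SPC.

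For selectivity, blot phosphorylated and total IRE1α on both days. The PERK inhibitor GSK2606414 can partly lower IRE1α phosphorylation after a delay in infected cell cultures, though that may not carry over to your model. If it falls, report both sensors before attributing any collagen change to PERK.

Analyze blinded, with one value per mouse and groups balanced across gels. Compare log ratios and ΔCt values by Welch's t-test, reporting confidence intervals. Unchanged collagen despite clear suppression argues against PERK driving fibrosis, provided inhibition lasts between doses. Without suppression, check drug exposure first.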